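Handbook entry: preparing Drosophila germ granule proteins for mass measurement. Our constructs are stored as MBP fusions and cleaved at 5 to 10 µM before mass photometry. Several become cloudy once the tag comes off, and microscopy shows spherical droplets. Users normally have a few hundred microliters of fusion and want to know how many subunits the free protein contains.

A quick salt addition and spin may yield a histogram of leftovers, because some condensates survive salt and persist below 1 µM.

1. Screen pH-adjusted arginine from 0 to 750 mM alongside salt, since responses differ between proteins.
2. Add it within an hour of clouding, because older droplets need more.
3. Spin, and choose the lowest dose whose supernatant band nearly equals the unspun band, showing recovery.
4. Keep that additive present to prevent recondensation, diluting just before same-day measurement.
5. Compare two residual arginine levels with matched blanks, because arginine can loosen oligomers.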